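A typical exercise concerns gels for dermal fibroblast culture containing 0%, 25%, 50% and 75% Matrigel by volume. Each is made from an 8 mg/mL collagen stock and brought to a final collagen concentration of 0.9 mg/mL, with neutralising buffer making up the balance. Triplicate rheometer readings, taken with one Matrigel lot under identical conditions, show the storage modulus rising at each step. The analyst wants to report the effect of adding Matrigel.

Compare each blend directly with the collagen-only gel, dividing its mean G′ by the control mean and reporting the ratio with a confidence interval. Softening at 50% to 75% Matrigel is a concern when dilute collagen and Matrigel are simply mixed by volume, because each thins the other's network. In this series every gel contains 0.9 mg/mL collagen, so there is no collagen dilution to allow for. The ordinary reading stands: adding Matrigel stiffened these gels at constant collagen content.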